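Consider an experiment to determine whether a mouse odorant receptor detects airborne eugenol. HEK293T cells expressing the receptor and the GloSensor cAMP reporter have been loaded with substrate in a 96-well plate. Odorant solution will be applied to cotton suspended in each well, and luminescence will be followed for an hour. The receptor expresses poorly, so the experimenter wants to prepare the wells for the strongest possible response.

Begin with 50 µL of medium over the cells, and keep that volume identical across the plate. Diffusion arguments favor a shallower layer, but they assume that the cells and reporter work equally well in it. In practice, the response weakens: expect to lose roughly two-thirds of the peak at 20 µL. Drying, osmotic stress and loss of reporter substrate are possible causes. The evidence covers few receptors, and the optimum may exceed 50 µL, so refine the volume in 10 µL steps, comparing peaks after subtracting unstimulated wells of equal volume.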